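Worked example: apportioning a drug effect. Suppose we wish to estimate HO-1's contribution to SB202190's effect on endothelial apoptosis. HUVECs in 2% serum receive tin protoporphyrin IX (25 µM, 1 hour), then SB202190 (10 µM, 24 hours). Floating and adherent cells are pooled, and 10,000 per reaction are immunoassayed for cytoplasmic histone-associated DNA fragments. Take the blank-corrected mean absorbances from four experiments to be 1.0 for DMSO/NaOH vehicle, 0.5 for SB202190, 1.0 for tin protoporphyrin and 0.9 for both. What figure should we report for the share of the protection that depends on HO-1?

I'd compare the protection with and without the inhibitor. SB202190 lowers the signal by 0.5 on its own, but by only 0.1 in the presence of tin protoporphyrin, so 0.4 of the original 0.5 is lost.

The assay relies on apoptotic cells retaining DNA fragments in their cytoplasm until lysis. Serum-restricted HUVECs suit it, and pooling floating with adherent cells at equal numbers avoids the main sampling bias. Late membrane rupture could lose fragments, but it would have to differ substantially between treatments to create this pattern, and nothing here suggests that.

I'd also consider whether tin protoporphyrin acts elsewhere, since it inhibits HO-2 and can photosensitise cells or affect other proteins. To explain the reversal through independent toxicity, it would need to add about 0.4 absorbance units, yet alone it adds nothing. Direct suppression of caspases or the assay should likewise have lowered that control. An off-target effect appearing only alongside SB202190 remains possible, but inhibition of protective haem oxygenase activity is the simpler explanation. HO-1 knockdown would confirm the isoform.

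I'd report that about 80% of the protection depends on HO-1, as judged by its sensitivity to tin protoporphyrin, calculated as (0.5 − 0.1)/0.5. The unchanged inhibitor baseline means that absolute and proportional calculations agree. The remaining 20% could reflect either HO-1-independent protection or incomplete inhibition.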